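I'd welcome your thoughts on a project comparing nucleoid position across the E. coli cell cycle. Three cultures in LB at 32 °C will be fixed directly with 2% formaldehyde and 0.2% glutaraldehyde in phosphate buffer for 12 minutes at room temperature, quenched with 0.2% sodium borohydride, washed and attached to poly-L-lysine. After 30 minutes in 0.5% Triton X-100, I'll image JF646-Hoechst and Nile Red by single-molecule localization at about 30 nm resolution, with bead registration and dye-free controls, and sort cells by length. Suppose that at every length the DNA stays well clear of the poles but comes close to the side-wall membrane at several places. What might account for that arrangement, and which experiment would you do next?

Let's draw a rod with empty poles and DNA reaching towards the sides. Could fixation have made that? Aldehydes can shift fine structure, but we are fixing directly, without a starving spin, and glutaraldehyde crosslinks quickly. Erasing the polar gaps would take movements of roughly hundreds of nanometres, and living cells also have DNA-poor poles. Uniform shrinkage would tend to pull DNA away from the walls, so it explains local approaches poorly.

Could Triton blur our boundary? It extracts lipid, and Nile Red need not mark only the inner membrane. That adds uncertainty of perhaps tens of nanometres, so we can claim proximity, though not molecular contact.

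Our likeliest picture is that polysomes and DNA segregate, leaving ribosome-rich poles, while transertion draws some loci sideways. There, membrane proteins are inserted while their messenger RNA is still attached to DNA. Simple confinement of a large nucleoid is the alternative.

Next we would give rifampicin at roughly 100 µg/ml, fixing at 0, 2, 5, 10 and 30 minutes, with vehicle and chloramphenicol arms. Transertion predicts withdrawal from the side walls within minutes, before later rifampicin-induced expansion. Because both drugs act globally, inducing a tagged membrane-protein locus against a cytoplasmic-protein control would then test tethering specifically.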